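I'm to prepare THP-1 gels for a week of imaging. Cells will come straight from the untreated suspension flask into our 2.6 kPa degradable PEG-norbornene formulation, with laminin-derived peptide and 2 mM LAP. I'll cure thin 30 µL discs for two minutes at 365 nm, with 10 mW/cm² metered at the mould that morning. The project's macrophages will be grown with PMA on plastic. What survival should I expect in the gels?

Lamp drift would be most people's worry, but I'll be measuring the intensity where the cells sit.

This project involves one line in two states, and a step that is safe for one needn't be safe for the other. THP-1 cells made into macrophages before photoencapsulation can survive poorly, probably because they handle radicals less well. Reports conflict, so anyone casting those cells should test both orders first.

For that problem to arise, though, the cells must already be differentiated when they enter the precursor. Our macrophages are in separate plates. Mine come directly from untreated suspension culture, so they are monocytes, and this soft formulation and light dose are conditions that monocytes tolerate.

I expect high viability through the week. I'll cast the monocytes at 5 million cells/mL with the exposure unchanged, and do the ordinary live/dead counts on days 1, 3 and 7.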